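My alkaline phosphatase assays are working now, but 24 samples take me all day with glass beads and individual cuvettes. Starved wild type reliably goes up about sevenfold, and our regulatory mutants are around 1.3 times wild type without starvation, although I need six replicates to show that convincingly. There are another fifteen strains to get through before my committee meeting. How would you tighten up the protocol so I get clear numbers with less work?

Try enlarging the difference first. Division probably dilutes activated Pho8Δ60 in your fed mutants, whereas starved cells barely divide.

Pilot one mutant and wild type in synthetic medium at OD600 0.3, arresting with fresh 200 mM hydroxyurea for 4 and 8 hours. Wild type should stay at baseline and Sch9 remain phosphorylated, showing TORC1 is active. If the gap widens, screen under arrest, where three replicates may suffice. Otherwise keep six.

Then move to 96-well format.

- Harvest 2 to 4 OD units at matched density and freeze the pellets to assay another day.
- Borrow a plate bead beater. Otherwise, try Y-PER, checking it against your bead method first.
- Start and stop reactions with a multichannel pipette, read in black plates, and normalize by plate BCA.
- Lengthen incubation for unstarved samples, staying within the linear range.

Run all fifteen strains on each of three days, using independent cultures. Put wild type, an atg1 deletion and blanks on every plate, and include day in the analysis. Subtracting the atg1 background shows how much activity is really autophagy.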